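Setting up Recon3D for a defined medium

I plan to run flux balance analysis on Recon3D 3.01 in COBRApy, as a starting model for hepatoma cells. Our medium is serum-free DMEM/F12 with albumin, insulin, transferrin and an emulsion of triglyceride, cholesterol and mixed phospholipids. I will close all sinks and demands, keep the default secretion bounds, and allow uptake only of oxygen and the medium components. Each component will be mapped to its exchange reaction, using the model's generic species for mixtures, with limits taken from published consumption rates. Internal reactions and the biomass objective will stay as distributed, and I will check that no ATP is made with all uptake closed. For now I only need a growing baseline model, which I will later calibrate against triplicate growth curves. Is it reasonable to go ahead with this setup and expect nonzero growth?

Closing the sinks means that every biomass precursor must come from your medium, and a single unreachable one gives exactly zero growth. The water-soluble side looks well covered. DMEM/F12 supplies glucose, all the essential amino acids, phosphate, choline and inositol, and the network can make its own nucleotides.

Lipids are the likelier place for a defined medium to fail. Recon3D's biomass uses generic phospholipids whose acyl chains are placeholder Rtotal species, and these are not always well connected to the named fatty acids. A model given only glucose and a free fatty acid can therefore starve for purely bookkeeping reasons once its sinks are shut. Your emulsion should get around that, because you are mapping it to the generic species. Triglyceride can be hydrolysed to release the placeholder chains, which can then be activated and built into membrane lipids, while the phospholipids and cholesterol supply other biomass components directly or through short conversions.

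By-products also need an exit at steady state, and closing demands removes a few of those. With the default secretion bounds retained, however, carbon dioxide, lactate, ammonium and spare glycerol can all leave, so I would not expect a blockage there. Albumin and the lipids may be broken down as fuel rather than serving as carriers or membrane material. That could inflate growth if uptake were unlimited, but your consumption limits bound it, and the exact rate is a matter for your later calibration. Insulin and transferrin won't stimulate growth as they do in culture, which is harmless because the biomass reaction doesn't depend on signalling.

Your ATP test addresses the remaining worry, that growth could be powered by an artificial energy cycle. The usual objective for it, DM_atp_c_, is itself a demand reaction, so reopen it for that test or you will get zero whatever the network can do.

Yes, go ahead with this setup. I can't be certain without solving the model, but I am fairly confident that you will get nonzero growth.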